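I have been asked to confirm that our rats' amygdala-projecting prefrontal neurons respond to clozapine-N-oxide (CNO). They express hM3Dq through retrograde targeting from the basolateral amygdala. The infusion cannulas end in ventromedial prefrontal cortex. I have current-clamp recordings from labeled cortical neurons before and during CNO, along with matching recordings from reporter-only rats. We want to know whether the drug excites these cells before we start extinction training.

I would worry if CNO were going onto amygdala terminals, where hM3Dq can suppress evoked transmission. Evidence for that is sparse and mixed across labs, so anyone targeting terminals should check their synaptic currents before and during CNO. Our cannulas end in cortex, however, and the drug acts on cell bodies, where the usual expectation of excitation applies. I will go ahead and compare membrane potential and spike counts before and during CNO. If excitability rises in hM3Dq cells and stays steady in controls, I will report that the neurons are activated.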